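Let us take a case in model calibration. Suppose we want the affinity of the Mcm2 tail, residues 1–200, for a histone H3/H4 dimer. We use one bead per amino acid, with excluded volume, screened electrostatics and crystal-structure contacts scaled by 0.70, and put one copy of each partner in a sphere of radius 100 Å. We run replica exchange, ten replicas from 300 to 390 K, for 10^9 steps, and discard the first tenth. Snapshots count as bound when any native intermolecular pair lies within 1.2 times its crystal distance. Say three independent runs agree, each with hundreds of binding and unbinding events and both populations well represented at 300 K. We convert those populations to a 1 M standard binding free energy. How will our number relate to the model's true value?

We first ask whether the populations are trustworthy. With hundreds of transitions per run and three runs in agreement, the sampling error should be roughly 0.1 kcal/mol.

We might next wonder about the factor of 1.2, since we chose it by convention. For it to matter, a large share of snapshots would have to sit near that boundary and change class when we moved it. But a bound tail makes many native contacts, and we require only one, so it stays classified as bound even while its ends fray. A released tail usually has every native pair far outside the limit. A modest change of cutoff therefore reassigns mainly the brief encounters between these states. Because both populations are large, we are also well protected against those reassignments. Even moving five percent of all snapshots, from 50:50 to 55:45, would shift the free energy by only about 0.12 kcal/mol.

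We can now make the conversion. Our sphere holds about 4.2 × 10⁶ Å³, so one molecule corresponds to about 0.40 mM. For a single pair, Kd is approximately 0.40 mM × P(unbound)/P(bound), and ΔG° = RT ln(Kd/1 M). Equal populations at 300 K would give about −4.7 kcal/mol.

Our number should be a good estimate of the model's true standard binding free energy, within roughly a few tenths of a kcal/mol, and we can use it to calibrate the contact strength.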